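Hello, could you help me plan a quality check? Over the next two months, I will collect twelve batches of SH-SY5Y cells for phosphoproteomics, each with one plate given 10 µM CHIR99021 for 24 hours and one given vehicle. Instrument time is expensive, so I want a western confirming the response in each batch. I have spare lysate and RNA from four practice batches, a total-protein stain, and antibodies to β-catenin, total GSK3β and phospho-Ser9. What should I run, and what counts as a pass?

Build the decision around β-catenin, and allow total GSK3β to drop. Although CHIR99021 competes with ATP, it can also leave cells with less GSK3β protein, and your conditions are ones where this happens. Insisting that the kinase band match vehicle could cost you good batches.

1. Run equal amounts of protein from each treated plate and its vehicle partner on one gel. Include replicate vehicle samples, and avoid saturated exposures.

2. Assess loading from the total-protein stain. Never adjust loading to even out GSK3β.

3. Divide each of the three antibody signals by the stain in its lane. Then divide each treated value by its vehicle value to obtain three separate fold changes.

4. Calibrate with your practice batches. Use the RNA to confirm AXIN2 induction, and pick a β-catenin threshold above the variation among vehicle replicates. No single threshold suits every laboratory.

5. Put the rule in writing: "A batch passes when β-catenin exceeds the threshold and loading is comparable. Lower total GSK3β is acceptable."

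6. Log phospho-Ser9, but give it no vote, because the drug acts without that modification. Phospho/total can increase purely through loss of total protein, so any ratio you report needs both underlying values beside it.

7. Test the rule. It should accept the AXIN2-confirmed batches and reject comparisons of one vehicle sample with another.

8. Look at whether GSK3β declines consistently in the practice material. If so, count that as supporting evidence. Neither the mechanism nor a typical size is established, and the decline is not universal, so do not require it without your own validation. Recheck if you change the dose, timing or inhibitor.

When the real batches arrive, a fainter GSK3β band with stronger β-catenin and an even stain fits a drug response. A lane in which everything is faint calls for checking loading, transfer and sample degradation.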